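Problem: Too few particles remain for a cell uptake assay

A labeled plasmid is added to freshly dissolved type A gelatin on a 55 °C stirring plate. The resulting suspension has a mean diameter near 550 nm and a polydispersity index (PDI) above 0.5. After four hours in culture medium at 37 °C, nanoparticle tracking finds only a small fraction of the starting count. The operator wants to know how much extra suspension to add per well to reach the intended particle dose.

Simply scaling up the dose would give the cells more oversized, uneven and unstable material, making uptake hard to interpret. The main fault is that DNA enters the gelatin while it is hot, which roughly doubles particle diameter. Remake the batch, reserving further heat until assembly is complete.

1. Dissolve gelatin at 55 °C in purified water near pH 6. No salt is needed.
2. Bring both the gelatin and a 100 µg/mL plasmid solution to 37 °C. Confirm the liquid temperature, since this step matters most.
3. Set the gelatin concentration to the mass ratio times the DNA concentration, for example 4 mg/mL for 40:1. Cover 20:1 through 100:1.
4. At 37 °C, add plasmid to an equal volume of each dilution and vortex for one minute on the highest setting.
5. Record size, PDI and zeta potential. Use a tested ratio just above or below charge neutrality, aiming for 150–200 nm and a PDI around 0.2. Ratios between two good ones can be neutral and aggregate badly.
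6. Hold the finished particles at 55 °C for 30 minutes, then at 0 °C for 5 minutes, for four cycles in all. This stabilizes them without crosslinkers that might attach to the DNA.
7. Count cycled and uncycled samples before and after four hours in medium at 37 °C. Divide each final count by its initial count to obtain the surviving fraction.
8. Now set the dose. If the target is the number remaining at four hours, divide it by that fraction. Even after cycling, allow for losing over half.

Support for these settings is narrow, and the benefit of cycling is known only at 30:1, so rely on your own counts. Rescreen temperature and ratio whenever the gelatin or buffer changes. Particles made by desolvation or with salt may behave differently.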